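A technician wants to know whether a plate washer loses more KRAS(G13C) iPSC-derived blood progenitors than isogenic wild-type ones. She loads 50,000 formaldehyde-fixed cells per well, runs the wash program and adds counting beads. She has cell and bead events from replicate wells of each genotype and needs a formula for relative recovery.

Cytokines matter when these cells are growing: mutants cycle and survive better in SCF plus FLT3L, yet yield fewer cells with IL-3, despite raised BCL-xL in survivors. Labs differ on this, so check it in any growth assay. These cells were fixed before loading, so the ordinary calculation holds.

The cytometer samples equal fractions of cells and beads. Hence recovered cells = cell events × beads added / bead events. Divide by 50,000 to get recovery, then divide mean mutant recovery by mean wild-type recovery.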